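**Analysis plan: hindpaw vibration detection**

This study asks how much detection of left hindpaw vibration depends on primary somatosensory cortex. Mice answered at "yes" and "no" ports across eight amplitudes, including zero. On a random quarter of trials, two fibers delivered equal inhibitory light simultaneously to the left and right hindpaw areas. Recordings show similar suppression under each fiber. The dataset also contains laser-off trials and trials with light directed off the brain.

**Choice of comparison.** We considered whether hemispheric imbalance could distort the estimate. That concern arises when one hemisphere is silenced alone, which can favor "no" if it is contralateral to the stimulus and "yes" if it is ipsilateral. Here every silencing trial suppressed both sides comparably, so we will use the ordinary comparison of laser-on with laser-off, without further conditions.

**Model.** For each mouse and condition, we will fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))). The primary outcome is the within-mouse change in sensitivity, b1, summarized across animals with a 95% interval. We will also report bias, b0, and d′ at each amplitude. Threshold is secondary because it mixes bias with sensitivity.

**Routine checks.** Off-brain trials will show whether light itself changes responding. Since reports on silencing and bias are mixed across labs, we will check our own false-alarm rates for any shift.

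**Interpretation.** A reduced slope will be read as a sensory contribution to this task. Spared performance at high amplitudes may reflect residual cortical activity.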